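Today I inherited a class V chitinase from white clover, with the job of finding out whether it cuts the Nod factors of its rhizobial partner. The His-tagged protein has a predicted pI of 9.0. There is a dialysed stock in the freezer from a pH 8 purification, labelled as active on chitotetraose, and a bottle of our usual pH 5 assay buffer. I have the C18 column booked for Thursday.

I should start with a new preparation and run it at pH 7. The frozen stock in our usual buffer could give a false negative, and activity on chitotetraose would not rule that out. I will extract at pH 7.5, add an equal volume of glycerol the moment the protein elutes, and neutralise with pH 4 acetate. It then goes fresh into phosphate buffer, diluted enough to make dialysis unnecessary. Only one enzyme backs this combination, so if nothing happens I will compare pH 5, 6 and 7 before drawing conclusions.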